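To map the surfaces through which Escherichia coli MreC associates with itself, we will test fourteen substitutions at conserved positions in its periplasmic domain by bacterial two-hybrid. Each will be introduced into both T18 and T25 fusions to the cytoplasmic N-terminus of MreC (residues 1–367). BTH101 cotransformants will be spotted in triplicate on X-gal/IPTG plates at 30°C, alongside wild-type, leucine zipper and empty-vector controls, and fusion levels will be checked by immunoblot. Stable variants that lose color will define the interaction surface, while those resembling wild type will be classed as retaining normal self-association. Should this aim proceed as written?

The fusion geometry looks right, since the MreC N-terminus puts both cyclase fragments in the cytoplasm. Immunoblots will catch degraded variants, and mutating both partners avoids rescue by an unmutated fusion. What blue color reports, however, is that the fragments come close enough to make cAMP. Would destroying one periplasmic contact actually separate them?

These are full-length proteins, with a membrane anchor, a coiled coil and a beta-rich domain. MreC can dimerize and also form larger assemblies through additional contacts. A substitution could abolish one of those contacts while leaving a dimer that reconstitutes cyclase perfectly well. BTH101 also contains native MreC and its partners, including MreD, PBP2 and RodZ, which could hold two mutant fusions in the same complex. On top of that, X-gal color accumulates and saturates, hiding partial defects.

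None of the controls exposes this. The zipper and empty vectors show that the reporter works, and the blot shows abundance, but nothing shows that the signal depends on the surface being mutated. I therefore think it quite likely that real interface mutants will stay blue and be wrongly called normal. A stable white variant would be more informative, although a stable protein can still be misfolded.

I would revise the aim before making all fourteen pairs. First, compare wild type with a construct lacking the beta-rich domain but retaining the anchor and coiled coil, using quantitative beta-galactosidase assays. If substantial signal persists, the plate screen cannot reliably map that domain. Second, base interface assignments on a direct assembly measurement with purified, folded periplasmic variants, such as sedimentation. Until then, blue colonies should be reported only as retaining two-hybrid signal.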